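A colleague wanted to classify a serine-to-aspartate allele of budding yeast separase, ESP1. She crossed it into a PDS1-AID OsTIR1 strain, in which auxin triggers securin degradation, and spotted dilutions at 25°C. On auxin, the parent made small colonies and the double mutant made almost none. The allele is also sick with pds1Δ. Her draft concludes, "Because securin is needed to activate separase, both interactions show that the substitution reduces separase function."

The conclusion may be backwards, because the draft treats depletion as deletion. Securin both activates and inhibits separase. A degron can leave a tenth to a fifth of it, probably enough for activation but too little for restraint, although that explanation is unproven. The parent could therefore be sick from excess separase activity. The pds1Δ cross cannot decide the matter, since both weak and hyperactive alleles can aggravate the deletion.

Before revising, she should transform the degron parent with a centromeric wild-type ESP1 plasmid or empty vector. She should spot both at 25°C with and without 500 µM indole-3-acetic acid, adjusting the dose until the vector control grows poorly but measurably.

If extra ESP1 worsens growth on auxin, excess activity is the problem. Her allele then scores as more active, and a weaker allele should improve growth. If extra ESP1 rescues, that reading does not apply, and if nothing changes, the assay remains uncalibrated. Even a clear result describes function in cells and does not establish a faster catalytic rate.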